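Anyone running a binding assay would assume that whatever an unlabelled antibody fragment displaces was on the receptor. But I read that when the labelled fragment carries a cell-penetrating peptide, the competitor can also reduce binding to receptor-negative cells, possibly by displacing nonspecific contacts. The intended target gets credit for everything the blocker does.

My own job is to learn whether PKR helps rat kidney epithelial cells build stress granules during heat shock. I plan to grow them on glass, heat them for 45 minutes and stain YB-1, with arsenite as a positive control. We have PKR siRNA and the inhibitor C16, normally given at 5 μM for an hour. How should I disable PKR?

C16 would be my competitor and granules my bound label, so any second route to granule loss would inflate PKR's role. There is such a route. In these cells, that pretreatment nearly abolishes arsenite granules, although arsenite signals mainly through HRI and eIF2α phosphorylation stays high. Like actinomycin D, C16 sends nuclear HuR and TIA-1 into the cytoplasm, where they may keep released mRNA soluble. I suspect heat granules would suffer too.

I have no correction to subtract, so I'll use siRNA and confirm the depletion. If I also try C16, I'll blot phospho-eIF2α and stain HuR after drug alone and drug plus heat. Should its nuclear-to-cytoplasmic ratio fall below vehicle, I won't count that arm as evidence about PKR.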